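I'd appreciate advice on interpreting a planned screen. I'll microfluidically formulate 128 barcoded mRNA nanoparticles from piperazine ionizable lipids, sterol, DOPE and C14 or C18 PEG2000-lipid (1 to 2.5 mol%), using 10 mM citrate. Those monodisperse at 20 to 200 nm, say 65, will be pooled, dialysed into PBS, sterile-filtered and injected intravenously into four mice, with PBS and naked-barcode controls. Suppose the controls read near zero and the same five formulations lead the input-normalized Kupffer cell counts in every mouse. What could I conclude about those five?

Let's start with the tube, because we characterize these particles separately but inject them together. Could pooling make them aggregate? That would matter, since Kupffer cells readily capture clumps. However, the particles all carry PEG and have similar charge, positive in citrate and near neutral in PBS, so we aren't mixing oppositely charged colloids. We have also excluded the poorly formed ones, and filtration removes large aggregates. To create five false leaders, aggregation would have to affect those five selectively and either survive the filter or recur afterwards. That seems unlikely, and a size measurement on the final pool would reveal substantial clumping.

Next, could unequal losses during dialysis and filtration decide the ranking? If our input sample is the final injected pool, normalization accounts for those losses and for most barcode amplification bias. The near-zero controls also tell us that background and uptake of free barcode contribute little.

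Finally, we should ask what a count represents. A barcode can be recovered from an endosome as well as from the cytosol, and Kupffer cells are good at swallowing material without letting it escape. Escape is usually inefficient and varies between formulations, so the order for protein expression could differ from the order for barcode recovery. That limits the claim we make, while leaving the screen useful for choosing candidates.

We can therefore conclude that these five are the most effective of the roughly 65 tested at getting barcoded cargo to Kupffer cells, per unit injected, at this dose and sampling time. They are sound leads, and pooling gives us no particular reason to distrust them. We would next inject each alone with a reporter mRNA to establish functional delivery, and examine other cell types before calling any of them Kupffer-selective.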